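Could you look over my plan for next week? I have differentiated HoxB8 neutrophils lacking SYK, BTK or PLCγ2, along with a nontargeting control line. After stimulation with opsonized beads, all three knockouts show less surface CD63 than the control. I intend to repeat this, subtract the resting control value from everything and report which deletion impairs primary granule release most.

Add a secreted myeloperoxidase (MPO) measurement and base the comparison on that. CD63 also rides on other vesicles and can stay near half its stimulated level despite a complete block of MPO release. The gap varies by pathway. Its size is poorly established, so you need to measure it in your lines.

1. Plate equal numbers of each genotype with and without beads for the same duration. These deletions can lower resting CD63, which your subtraction would mistake for impaired release.
2. Chill, spin and bank the supernatants at −80°C with protease inhibitors. Run an MPO ELISA, trying 1:30 to 1:50 first. Pilot this, since the increase may be modest.
3. Stain intact cells for CD63, Ly6G and viability, excluding conditions with substantial death.
4. Subtract each genotype's own resting value to obtain its response. For each assay and experiment, percent inhibition is 100 × (1 − knockout response / control response).
5. Compare mean MPO inhibition from at least three independent experiments. Present CD63 baselines and fold rises beside it.

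Check bead uptake as well, and follow up any disagreement between assays with elastase.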